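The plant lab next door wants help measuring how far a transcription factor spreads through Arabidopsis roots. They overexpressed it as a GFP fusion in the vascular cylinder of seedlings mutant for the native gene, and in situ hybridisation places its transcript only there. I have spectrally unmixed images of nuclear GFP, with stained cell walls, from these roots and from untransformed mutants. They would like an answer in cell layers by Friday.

What catches my eye is that the measured fluorescence comes from the travelling molecule. With the transcript confined to the vascular cylinder, GFP in an outer nucleus means that protein got there.

Had they given me division angles or cell polarity, I would be more cautious. Local overexpression can disturb such features at a distance even when the intended signalling is impossible. I would then want the construct in plants missing the factor's partner, compared against their own baseline, and would accept only the excess response. No downstream response enters this measurement, so that source of exaggeration is absent. Untransformed mutants are the appropriate blank.

I will go ahead and assign layers from the wall stain, measure nuclei at matched depths and distances from the tip, and average each layer within each root. Then I will subtract the untransformed value and calculate intervals with roots as the replicates. On Friday they will get the outermost layer with nuclear signal reliably above the blank, described as the fusion's detectable spread at these imaging settings.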